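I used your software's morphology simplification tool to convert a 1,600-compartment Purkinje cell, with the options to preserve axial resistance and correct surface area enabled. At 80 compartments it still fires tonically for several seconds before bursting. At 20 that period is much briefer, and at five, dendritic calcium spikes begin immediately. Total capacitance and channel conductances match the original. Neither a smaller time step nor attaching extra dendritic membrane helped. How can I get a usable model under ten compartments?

Your collapsed dendrite is probably too short. Merging branches loses distance that extra membrane can't restore, likely letting somatic activity trigger calcium spikes immediately. Work through these against the 80-compartment version:

1. Restore the distance. Keep the soma and any initial segment, and connect one smooth and two spiny compartments through a long, thin cylinder with active smooth-dendrite properties. Start around 400 µm long and 3 µm in diameter, though the right length depends on your axial resistivity. Lengthen it if bursting starts immediately, and try both directions if bursting disappears. Recompute the area correction each time, and check every firing mode.

2. Check the ion pools. Area correction raises current densities, so unscaled shells can fill too quickly. If extracellular potassium accumulates, hold it at its starting value. If tonic firing returns, compare its unclamped rise between models and restore each region's original shell volume. Check calcium pools and pump totals too, and use identical starting concentrations.

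3. Check what was merged. Pooling smooth and spiny dendrites can put calcium channels too close to the soma. Compare input resistance and somatic spike attenuation with dendritic calcium channels off, and retune the coupling if they differ.

4. Refit dendritic excitability if needed. Try 10 to 30% less P-type calcium conductance or more low-threshold potassium conductance. Fit tonic duration, firing rate and burst pattern together over several full cycles.

The added cylinder isn't anatomical, so test synaptic responses before network use.

If these steps fail, use a soma and one dendrite with an explicit slow variable controlling burst onset, accepting that the delay is then fitted rather than predicted. If you're studying that transition's mechanism, keep 80 compartments.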